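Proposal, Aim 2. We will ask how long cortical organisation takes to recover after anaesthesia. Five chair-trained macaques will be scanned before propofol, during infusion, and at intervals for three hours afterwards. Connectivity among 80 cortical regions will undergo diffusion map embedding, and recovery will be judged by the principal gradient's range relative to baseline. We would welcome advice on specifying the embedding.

Review. This aim times the disappearance of a difference. Any such estimate depends on the sensitivity of the measure, since a blunt measure loses sight of a fading effect while it is still there.

If left unspecified, your embedding will likely follow convention, retaining 10% of each row and applying normalized angle similarity. At this resolution those choices can miss contraction even during anaesthesia. They probably sacrifice contrast, by keeping just eight connections per region and crowding the affinities together, but that has not been tested. I suspect that residual contraction would be missed too, making recovery appear too early.

Please plan wide variation in kernel and density. A cosine kernel or 50–90% density can pick up state differences that the conventional settings do not, while adjusting alpha achieves little. The support is thin and does not cover recovery curves, so your infusion scans should serve as a check on each pipeline's sensitivity.

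I suggest committing now to cosine at 10% density and alpha 0.5, accompanied by normalized angle at 10%, 50% and 90%. Verify that no affinity graph fragments, since that can inflate range, and use a higher density at all time points if one does. Present four recovery curves as standardized effects, each against its own identically processed baseline, and do not define recovery as the first nonsignificant time point.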